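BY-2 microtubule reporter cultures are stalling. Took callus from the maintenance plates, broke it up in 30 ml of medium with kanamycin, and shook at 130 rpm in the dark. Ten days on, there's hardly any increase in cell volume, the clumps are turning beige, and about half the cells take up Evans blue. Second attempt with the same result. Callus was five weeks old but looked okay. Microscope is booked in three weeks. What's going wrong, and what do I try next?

My best bet is too little viable inoculum. Five-week-old callus can look fine while declining, and BY-2 dies back when dilute. Kanamycin may add stress, especially if resistance has weakened.

Pool about 1 g of pale, friable edges from your youngest callus in 10 to 15 ml of fresh medium in a 50 ml flask, dispersing gently. Shake at 130 rpm and 25 to 27 °C, with and without kanamycin. Growth only without it implicates selection, so leave it out and check fluorescence. If both stall, check the medium, particularly the 0.2 mg/L 2,4-D.

Once thick, subculture 1:5 and image three or four days later. Replate callus today too, since fresh callus mounted in medium could save your booking.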